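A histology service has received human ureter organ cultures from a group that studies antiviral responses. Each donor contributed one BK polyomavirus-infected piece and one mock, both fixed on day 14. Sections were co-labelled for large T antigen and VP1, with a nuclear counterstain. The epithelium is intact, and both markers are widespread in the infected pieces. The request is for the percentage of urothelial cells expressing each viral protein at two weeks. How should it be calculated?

A fixed section records the proteins present on the day of harvest, so the first question is whether that day suits the target. Day 14 would be a poor choice for APOBEC3, which appears mainly around cells being extruded late in infection and calls for fixation at about day 21. This request, however, concerns only viral proteins at two weeks. They are already detectable, and the tissue was fixed on the day of interest, so ordinary counting is right.

Both proteins accumulate in nuclei, and the counterstain reveals nuclei regardless of infection. Each urothelial nucleus therefore supplies one positive or negative observation per marker. If fields are chosen without regard to viral staining, the positive share of those nuclei estimates the positive share in the tissue. The procedure follows from this.

1. Take several levels through each block, because infection is uneven. Space them far enough apart to avoid counting a nucleus twice.
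2. Image infected and mock sections with identical settings, choosing fields at regular intervals from a random start.
3. Outline the urothelium, so that stromal nuclei do not inflate the denominator.
4. Set each marker's threshold above the background in the matched mock, and check the calls by eye.
5. Count all urothelial nuclei, N, those positive for large T antigen, T, and those positive for VP1, V. A double-positive nucleus contributes to both T and V.
6. Sum the counts within each piece, then calculate 100 × T/N and 100 × V/N.
7. Report each donor's percentages, followed by their mean and spread, because the donor is the independent unit.

These values describe detectable viral protein at day 14, although antigen-negative cells are not necessarily uninfected. The existing blocks answer the request, and no later harvest is needed.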